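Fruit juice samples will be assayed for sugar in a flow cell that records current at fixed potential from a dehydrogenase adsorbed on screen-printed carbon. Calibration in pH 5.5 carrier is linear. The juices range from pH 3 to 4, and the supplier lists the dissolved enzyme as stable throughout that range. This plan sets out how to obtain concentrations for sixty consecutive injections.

One acidic injection could invalidate all subsequent readings. Enzymes that tolerate acid in solution can be permanently disabled by it on an electrode, possibly through deformation while still bound.

We will first challenge fresh sensors, one per pH, with progressively more acidic buffers for the run's total contact time. For each, we will divide the blank-corrected response to a pH 5.5 standard after exposure by its earlier response. Sensors receiving only carrier provide the benchmark. Juices and standards will be buffered to one pH at which recovery matches that benchmark.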